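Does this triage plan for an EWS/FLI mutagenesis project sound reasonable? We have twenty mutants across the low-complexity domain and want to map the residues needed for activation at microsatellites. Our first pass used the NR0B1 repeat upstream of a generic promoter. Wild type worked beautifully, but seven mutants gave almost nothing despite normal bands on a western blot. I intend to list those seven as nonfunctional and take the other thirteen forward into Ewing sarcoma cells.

The same microsatellite can give opposite verdicts on an EWS mutant depending on the DNA around it. Near silence on the excised repeat is compatible with wild-type output from the intact promoter and partial function in sarcoma cells. Nobody knows how common this is, so keep your seven and find out.

Put roughly 1.6 kb of NR0B1 promoter, covering your repeat allele and the start site, into promoterless firefly. Run all twenty on both plasmids, with wild type, empty vector and an EWS deletion at matched expression. Add repeat-deleted versions to see whether induction requires the microsatellite.

Normalize firefly/Renilla to empty vector to get F, and report (F_mutant − 1)/(F_wild-type − 1) separately for each plasmid. Anything exceeding the deletion's replicate range on both is active, and on just one is context-dependent. The remainder are inactive in these assays.

Take examples of all three groups into knockdown and rescue, comparing RNA-seq profiles with wild-type rescue. Assay colony formation too, because a bright native reporter doesn't guarantee transformation.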